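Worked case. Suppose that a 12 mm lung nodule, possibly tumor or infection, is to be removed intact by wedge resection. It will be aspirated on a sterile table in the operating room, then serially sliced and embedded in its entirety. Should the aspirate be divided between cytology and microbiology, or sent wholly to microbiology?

Bench contamination is the common objection, but sampling takes place in a sterile field.

Reserving one specimen for one question can be costly when two partial samples miss different things. In needle biopsy of the lung, cores sometimes lack tumor that is present in the aspirate, so a cell block recovers additional cancers.

That rescue depends on the tissue specimen being only a sample of the lesion. Here the pathologist receives the whole nodule, including the region from which the aspirate came. There is no needle miss to make good.

Send the entire aspirate, sterile and unfixed, to microbiology for culture, adding tuberculosis PCR if plausible. Then fix the nodule in 10% formalin, request organism stains, and base the tumor diagnosis on its sections.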